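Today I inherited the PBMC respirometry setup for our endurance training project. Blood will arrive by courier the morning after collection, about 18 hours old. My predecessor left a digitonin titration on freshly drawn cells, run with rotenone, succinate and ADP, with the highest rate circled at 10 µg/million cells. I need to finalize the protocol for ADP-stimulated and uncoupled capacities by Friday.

That circled number only tells me what to stay below. PBMCs respond to this titration in two phases, and the top of the curve is enough detergent to drag uncoupled capacity (E) beneath ADP-stimulated capacity (P) in a complete run. Stored cells are more sensitive still, so I need healthy blood held for 18 hours too.

I'll load 10 million cells per 2 mL chamber and assign each chamber one dose, from 2 to 6 µg/million. Pyruvate and malate go in with the digitonin. After roughly 15 minutes, I'll read P with ADP, glutamate and succinate, then approach E gently with FCCP. I'll skip oligomycin, which could lower E itself. Both readings need the rotenone and antimycin A residual removed.

What I want is E/P near 1 with neither rate sagging. A lagging P would mean ADP isn't reaching every cell. A lagging E, or a slump in both, would send me lower. Since this guidance comes from one laboratory, I'll repeat the best dose and its neighbours before committing.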